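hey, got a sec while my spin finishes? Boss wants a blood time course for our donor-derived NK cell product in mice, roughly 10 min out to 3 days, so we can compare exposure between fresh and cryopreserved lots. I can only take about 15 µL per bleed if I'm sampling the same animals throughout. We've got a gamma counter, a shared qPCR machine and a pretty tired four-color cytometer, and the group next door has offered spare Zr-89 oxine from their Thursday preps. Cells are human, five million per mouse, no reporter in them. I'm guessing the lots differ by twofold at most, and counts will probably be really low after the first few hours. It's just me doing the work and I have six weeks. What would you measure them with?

I'd use human Alu qPCR. It works on 15 µL, can detect a few cells or fewer, and lets you freeze samples and run them together. Your cytometer would see too few late events, and zirconium would give tiny counts muddied by released label, while tying you to Thursdays. Deferoxamine can clear much of that released label, but you'd be injecting three times daily and still need qPCR to validate the counts.

- Spend week one spiking known NK numbers into 15 µL of mouse blood, from about 1 to 10,000 cells, and extracting them like samples. That gives you your standard curve and quantification limit.
- Bleed before dosing, then at 10 minutes and 1, 4, 24, 48 and 72 hours. That's 105 µL total, usually within limits for an adult mouse. Use EDTA and the saphenous vein, away from the injection site.
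- Pilot three mice, then plan on about eight per group, adjusting for the pilot's scatter. Match donors and viable doses, and compare area under the curve.
- Use a probe assay in triplicate, with a mouse gene to check extraction. Your own DNA sets the background, so wear a mask and include extraction blanks.

The catch is that DNA from dead cells counts too, which could flatter the thawed lot. Dilute each bleed in PBS, spin, and freeze only the pellet to remove most free DNA, treating standards likewise. Then check live human CD45 and CD56 cells with counting beads in a large terminal bleed. If late qPCR points fall below quantification, use terminal bleeds for those too.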